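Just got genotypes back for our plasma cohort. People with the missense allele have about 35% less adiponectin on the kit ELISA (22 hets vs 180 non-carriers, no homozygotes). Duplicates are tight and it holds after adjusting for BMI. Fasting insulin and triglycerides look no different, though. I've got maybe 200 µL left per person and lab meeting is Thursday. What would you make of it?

My first suspicion, assuming the variant is in ADIPOQ itself, is that the kit recognizes the variant protein poorly. That could easily give a 35% drop in hets, and tight duplicates, dilution linearity and BMI adjustment would not rule it out. A real reduction from impaired secretion or multimer assembly is a close second. Unchanged insulin and triglycerides say little either way with only 22 carriers.

Before Thursday, ask the vendor about the epitopes and check that carriers were not clustered by plate or collection batch. Epitopes far from the substitution would not clear the kit, since a sandwich can misread a variant that each antibody alone binds well, possibly because capture changes its shape. Then run a reducing, denaturing western on about eight carriers and eight matched non-carriers, using an antibody that binds away from the substitution. Around 1 µL of plasma or less per lane is enough, with a pooled dilution series to check linearity. Equal bands despite lower ELISA values point to recognition, while proportionally weaker bands support a real decrease.

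Follow up with an ELISA using different antibodies, or targeted mass spectrometry on shared peptides if the results conflict. If the drop holds, a non-reducing, unheated gel will show whether high molecular weight forms are selectively lost. Thaw once and make small aliquots, as all this should take under 50 µL.

At lab meeting, I would call it "35% lower ELISA-measured adiponectin in carriers, with independent confirmation pending."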